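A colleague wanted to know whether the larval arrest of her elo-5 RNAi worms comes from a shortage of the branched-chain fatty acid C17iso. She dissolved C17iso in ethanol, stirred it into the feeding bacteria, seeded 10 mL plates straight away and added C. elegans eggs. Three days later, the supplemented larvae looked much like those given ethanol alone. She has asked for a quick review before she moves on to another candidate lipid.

She should repeat the feeding with C17iso methyl ester before dropping this candidate. A free fatty acid stirred into bacteria at seeding can fail even when the worms need that very lipid. The ester is thought to cross membranes more readily, although this is unproven. Switching to the sodium salt may not help, since salt and acid become the same species in buffer.

A working dose for C17iso methyl ester is 100 µM, reckoned over the agar. For each 10 mL plate, she should mix 10 µL of a 100 mM ethanol stock into the bacteria and seed immediately. Control plates get 10 µL of ethanol. Direct evidence for the ester's advantage is narrow, so a parallel set with 100 µM free acid would show whether form matters for her worms.

She should then score the fraction that grows past the arrest, bearing in mind that rescue may be partial. If the ester also fails, she needs to measure C17iso in washed animals. A negative result counts against the lipid only once she knows that it got in.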